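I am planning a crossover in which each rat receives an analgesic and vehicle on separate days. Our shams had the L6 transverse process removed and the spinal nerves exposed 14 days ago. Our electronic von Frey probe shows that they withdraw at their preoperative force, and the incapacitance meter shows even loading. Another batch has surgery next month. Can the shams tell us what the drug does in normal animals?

They may not be normal yet. Your probe stops at withdrawal, and the meter measures stance. Both can look normal while the operated-side paw overreacts to already painful forces, so an apparent effect on normal pain could be relief of surgical hyperalgesia.

Add age-matched naive rats to the next batch, and test both hind paws before surgery and on day 14, before dosing. Apply ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting.

Integrate max(mean score − 1.2, 0) over force, from the force where that paw's preoperative mean reached 1.2 to the strongest filament. Subtract the preoperative area from the day-14 area. Set negative changes to zero, but inspect the signed values too.

Evidence for lingering hyperalgesia is limited and labs disagree, so let your own comparison decide. Call the shams recovered only if the sham-naive confidence interval excludes a meaningful excess, judged from naive retest variability. Otherwise, run the normal-animal crossover in naive rats.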